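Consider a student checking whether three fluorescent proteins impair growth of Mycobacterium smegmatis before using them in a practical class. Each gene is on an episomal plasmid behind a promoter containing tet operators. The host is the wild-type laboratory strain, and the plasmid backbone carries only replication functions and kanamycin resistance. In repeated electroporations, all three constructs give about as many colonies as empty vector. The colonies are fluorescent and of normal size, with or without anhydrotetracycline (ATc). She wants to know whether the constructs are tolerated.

Compare each construct with empty vector, and accept normal yield and growth as evidence that it is tolerated. To put a number on the yield, divide the construct's colonies per microgram by those of the vector in the same batch of cells. Ratios near one, together with normal colony size, support the straightforward reading here.

Healthy growth on ATc can mislead when cells contain the repressor TetR. The inducer may relieve repression only partly, holding a protein below the amount that inhibits growth. Such strains need a further transformation test in a host without the repressor. In this example, however, neither the wild-type host nor the plasmid encodes TetR. The operators have no repressor to bind, so expression has been constitutive since the DNA entered the cells. ATc is expected to make no difference, and another host or a higher dose is unnecessary.

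The student can record all three constructs as non-inhibitory at the expression achieved and prepare the class. Fluorescence confirms that protein is made, although the conclusion would need rechecking with a stronger promoter.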